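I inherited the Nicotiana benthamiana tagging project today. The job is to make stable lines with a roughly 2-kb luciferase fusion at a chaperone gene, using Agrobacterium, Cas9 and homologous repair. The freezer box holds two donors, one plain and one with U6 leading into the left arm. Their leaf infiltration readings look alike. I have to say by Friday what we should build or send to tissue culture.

Most people would drop U6 and transform with the plain donor, but that could cost me months and yield no lines. These readings only cover one placement. The same promoter might help severalfold from the opposite end, even without transcribing the whole insert. I'll put U6 outside the right arm, facing backward, and infiltrate all three donors with identical Cas9 and guides. I'll divide day-two signals by the plain donor's across three independent experiments, then choose. The right-end advantage isn't established across loci, so I need that comparison here.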